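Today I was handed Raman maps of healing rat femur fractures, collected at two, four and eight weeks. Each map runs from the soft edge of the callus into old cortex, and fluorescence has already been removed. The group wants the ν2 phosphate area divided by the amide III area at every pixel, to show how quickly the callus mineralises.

Early callus is mostly matrix, so its organic shoulder near 393 cm⁻¹ will be large beside ν2. If I integrate across it, young tissue will look too mineralised. If I anchor a baseline on it, I will subtract real phosphate. I need to fit it separately.

I'll take 375–500 cm⁻¹, removing leftover background with a line anchored at 370–378 and 495–505 cm⁻¹. The mean spectrum gets five non-negative Gaussians: an organic one confined to 388–397 cm⁻¹, and four for phosphate starting at 420, 430, 450 and 460 cm⁻¹, kept too narrow to swallow the shoulder. Then I'll fit every pixel with centres and widths held near those results. My numerator is the sum of the four phosphate areas only, each 1.0645 × height × full width at half maximum.

The method has had little validation, so I want flat residuals at 380–410 cm⁻¹, sums that survive new starting values, and an organic area that follows amide III. I'll log ν1 width too, since poorer crystallinity raises relative ν2 area.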